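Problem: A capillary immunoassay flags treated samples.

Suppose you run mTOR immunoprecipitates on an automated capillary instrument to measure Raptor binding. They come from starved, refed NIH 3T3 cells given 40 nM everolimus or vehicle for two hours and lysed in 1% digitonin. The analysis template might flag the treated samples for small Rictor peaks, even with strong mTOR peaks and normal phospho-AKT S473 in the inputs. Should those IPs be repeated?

Everolimus lowers the amounts of both Rictor and Raptor recovered with mTOR under these conditions, whichever instrument reads the eluate. A small Rictor peak therefore does not signal a failed IP, and scaling to it hides some of the Raptor loss.

Make mTOR the template's reference peak. Divide each partner's peak area by the mTOR area from the same IP, then express that ratio as a fraction of the refed vehicle ratio. Read signaling from the input phosphoproteins, where preserved AKT S473 is expected.

Keep the flagged samples, and record reduced recoverable association.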